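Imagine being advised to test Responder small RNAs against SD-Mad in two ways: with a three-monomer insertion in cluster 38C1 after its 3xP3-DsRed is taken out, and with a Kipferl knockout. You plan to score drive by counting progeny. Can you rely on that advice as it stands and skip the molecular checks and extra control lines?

You can rely on excision, but you still need the checks. DsRed conceals this insert's weakening of SD-Mad even while its small RNAs are overexpressed, and deleting the cassette exposes the effect.

A progeny ratio reflects the father's whole genotype, so each check follows from how that father was made. He inherits a recombination product, so use PCR to show that Cre removed the loxP-flanked marker and spared Rsp. He inherits background from the crosses, so compare two or three independent excisions with the marked allele and a Cre-exposed parental chromosome in matched flies. His cluster is interrupted, so include an unmarked empty insertion.

The knockout requires a further inference. It weakens SD-Mad and roughly doubles testis Rsp transcripts, but more transcript need not mean more small RNA. Satellite piRNAs increase in mutant ovaries, whereas testes show no consistent increase, leaving a modest one undecided. Other repeats are affected too.

Run the controlled excision as your main test, and cite the knockout only once replicated sequencing shows higher Rsp small RNAs in testes of your assayed genotype.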